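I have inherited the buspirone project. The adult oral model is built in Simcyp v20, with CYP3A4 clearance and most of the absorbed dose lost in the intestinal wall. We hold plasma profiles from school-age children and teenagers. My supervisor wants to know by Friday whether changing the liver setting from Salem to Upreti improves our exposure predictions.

If I just flip that setting, I also replace Salem's maturing gut CYP3A4 with Upreti's default of no gut ontogeny. With this much intestinal extraction, I could credit the wrong organ. I'll cross both liver functions with three manually entered gut curves (maturing, flat and Upreti), then compare predicted/observed AUC across ages. For tacrolimus, using Upreti in both places can largely remove a roughly twofold overshoot. That has slim support and reports vary, so I need to see whether it holds for our buspirone profiles before recommending it.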